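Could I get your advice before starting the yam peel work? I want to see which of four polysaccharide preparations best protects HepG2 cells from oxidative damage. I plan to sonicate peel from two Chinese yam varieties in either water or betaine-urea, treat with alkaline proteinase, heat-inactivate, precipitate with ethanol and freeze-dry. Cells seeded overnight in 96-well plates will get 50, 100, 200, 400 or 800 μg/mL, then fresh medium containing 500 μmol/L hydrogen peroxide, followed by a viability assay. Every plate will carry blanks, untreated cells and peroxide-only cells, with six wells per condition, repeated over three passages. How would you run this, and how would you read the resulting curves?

Peroxide protection assays work best with defined, soluble compounds that are harmless at the test dose and leave with the medium. The question is whether crude peel polysaccharides share those properties.

Toxicity could mask protection, since a preparation that killed a fifth of the cells could erase a modest rescue. However, yam polysaccharides are generally well tolerated in this range and add negligible osmotic pressure. Heating disables the proteinase, and most betaine, urea and saponins stay in the ethanol. Even 10% urea carryover would give only about 1.3 mmol/L at the top dose, below normal blood levels. Toxicity is therefore unlikely to determine the ranking.

Bound peel phenolics could also consume peroxide or reduce a viability dye directly. That would require substantial material to remain in the wells, and changing the medium before the challenge removes most of it.

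The plan is sound as designed. Wash the pellets with ethanol, pretreat for about 24 hours, rinse gently and add freshly diluted peroxide in a consistent, preferably pyruvate-free medium. Choose an exposure time that leaves roughly 50 to 60% viability, starting with two to four hours, then read in fresh medium. Preparation-only wells will confirm tolerance and reveal any growth stimulation. After blank subtraction, calculate protection as (treated minus peroxide-only) divided by (untreated minus peroxide-only). Active preparations will most likely give partial rescue that rises with dose and may plateau. Rank them across the whole curve using the three passage means, quoting an EC50 only if a plateau is reached. A downturn at 800 μg/mL would suggest toxicity if the preparation-only wells also fall. Otherwise, the consistently highest curve identifies the most protective preparation per unit mass.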